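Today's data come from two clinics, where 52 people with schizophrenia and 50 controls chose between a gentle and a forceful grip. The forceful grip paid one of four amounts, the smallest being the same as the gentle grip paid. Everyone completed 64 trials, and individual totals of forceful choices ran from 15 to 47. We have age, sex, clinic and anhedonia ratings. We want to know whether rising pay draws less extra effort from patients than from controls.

Most of you would reach for a mixed logistic regression, and here you would be right.

When would it mislead you? Sometimes participants choose the hard option on every trial, even when it pays nothing extra. If they are concentrated among patients, they lift the patient curve at low reward, flatten it, and can cover up a high-reward deficit in the rest. Bell-shaped random effects may describe them badly, so you would count them by group and report the comparison with and without them. Some labs see that imbalance and others do not, which is why you look at your own sample.

Now look at our totals. The highest is 47 out of 64, and the lowest is 15. Nobody always chose hard, and nobody always chose easy. We have no such subgroup, so we run one analysis with everybody in it.

First, arrange the data with one row per trial, coding forceful as one and gentle as zero. Plot the proportion of forceful choices against reward to see the shape of the response.

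Second, fit the model with group, reward and their interaction, adjusting for age, sex and clinic. Give each participant a random intercept and a random reward slope, since choices made by one person are related.

Third, confirm that the model converged and that its predictions follow the observed proportions.

Fourth, estimate the patient-minus-control difference at each of the four rewards, with confidence intervals.

Fifth, subtract the difference at the lowest reward from the difference at the highest, and give that an interval too. This answers our question, because a clearly negative value means that patients increase their effort less as pay rises.

Finally, examine whether anhedonia goes with fewer forceful choices at high reward, taking diagnosis into account. Then write up the estimates in the ordinary way.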